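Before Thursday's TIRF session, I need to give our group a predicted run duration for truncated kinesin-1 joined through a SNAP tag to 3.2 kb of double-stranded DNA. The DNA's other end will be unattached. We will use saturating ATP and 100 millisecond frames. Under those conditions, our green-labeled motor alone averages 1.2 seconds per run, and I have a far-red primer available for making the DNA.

A fluorescence track ends when the motor diffuses away, which need not be the first time it detaches. With this DNA attached, diffusion is about ten times slower, so a quick, invisible rebinding becomes more likely. Predicting 1.2 seconds from the tiny drag would overlook that.

I expect something like 35-50% more and will quote about 1.8 seconds for planning. From τ_cargo = τ_bare/(1 − p), that requires only one in three would-be escapes to become rebindings, assuming brief gaps and unaltered intrinsic detachment. I will set laser power and choose movie and microtubule lengths to cover the tail of a 2.4 second mean.

I will use the far-red primer so that I can separate DNA-bearing runs from the possibly much commoner bare ones. Both fits get the same duration cutoff, and I will bootstrap their ratio.

This explanation is likely but unproven. I will verify matching speeds, exclude sticking by DNA alone, and see whether extra salt narrows the gap. My prediction covers free DNA only, because an anchored tether under tension turns detachments into backward slips.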